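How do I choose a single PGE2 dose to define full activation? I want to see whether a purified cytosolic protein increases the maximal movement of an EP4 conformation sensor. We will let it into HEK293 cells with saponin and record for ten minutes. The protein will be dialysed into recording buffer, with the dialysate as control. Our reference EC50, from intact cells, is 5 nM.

Many would suspect additives in the protein stock, but dialysis and the dialysate control take care of those.

I would concentrate on defining a maximum in opened cells from a value obtained in closed ones. A dose saturates only relative to affinity, and affinity need not survive a change of preparation.

For example, 50 nM should give about 91% activation in your intact cells, but just 50% if permeabilization weakens binding tenfold. A protein that merely tightened binding would then appear to enlarge the maximal movement.

EP4 and related prostanoid receptors can lose affinity this way, even with an unamplified sensor and unchanged buffer. Allow five- to tenfold with saponin, or 10- to 30-fold in fragments. The reason is unknown and the effect is not seen everywhere, so establish it in your hands. Run eight half-log concentrations from 1.5 nM to 5 µM on intact cells and on permeabilized cells with and without protein. Choose a dose on the plateau of both permeabilized curves, probably in the low micromolar range, and confirm that tripling it adds almost nothing.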